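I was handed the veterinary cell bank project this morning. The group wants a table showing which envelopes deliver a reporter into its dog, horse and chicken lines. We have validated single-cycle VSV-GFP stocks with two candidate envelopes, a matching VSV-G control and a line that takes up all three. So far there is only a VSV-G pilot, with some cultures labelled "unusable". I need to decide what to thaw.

My first thought is to skip those cultures, but what did the pilot establish? GFP needs entry followed by core activity. If only VSV-G entry failed, a candidate could still work well, and I would be discarding a useful answer.

So I will thaw everything and test every envelope, with dose-matched envelope-free wells for background. With only two candidates, I also want another broad control that uses a different receptor. Any envelope that reproducibly clears background vouches for the core in that culture.

Nor can VSV-G be my denominator, since fivefold poorer control entry would make a candidate look fivefold better. At equal cell numbers and unsaturated doses, I will convert the positive fraction p to m = −ln(1 − p), subtract background m and divide by stock volume. I will report log10 of that titre over the same stock's titre on our susceptible line.

I will reread negatives at 72 hours and leave wholly negative cultures unresolved. This reasoning rests on few resistant lines, so I will check lone positives with a blocking antibody.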